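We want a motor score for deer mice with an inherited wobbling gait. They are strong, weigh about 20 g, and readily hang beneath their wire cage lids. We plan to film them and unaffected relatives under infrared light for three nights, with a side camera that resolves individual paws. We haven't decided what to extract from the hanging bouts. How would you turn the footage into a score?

Your animals decide for themselves how many holds to use, which makes contact an ambiguous measure. Where support is optional, doing without it is probably a privilege of the able, and an unsteady individual may look secure because it risks nothing. If you simply counted feet leaving the wire as slips, the unaffected relatives could come out as the impaired group.

Laboratory mice on an inverted grid show this pattern. Healthy ones more often release their hindlimbs and hang by the forepaws, while ataxic ones keep hold and pause for a few seconds or less. Whether deer mice do so under a lid needs testing.

Ask someone unaware of the groups to record hindlimb releases, forelimb releases, obvious missed grasps and pauses separately. Start with a pause threshold of about 1 s and fix it using pilot clips. Since bouts will vary, divide counts and immobile time by time spent hanging. Provisionally treat hindlimb releases as favourable and pauses as unfavourable, leaving forelimb releases unsigned. Then check those directions against an independent coordination test, within each group, before combining anything.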